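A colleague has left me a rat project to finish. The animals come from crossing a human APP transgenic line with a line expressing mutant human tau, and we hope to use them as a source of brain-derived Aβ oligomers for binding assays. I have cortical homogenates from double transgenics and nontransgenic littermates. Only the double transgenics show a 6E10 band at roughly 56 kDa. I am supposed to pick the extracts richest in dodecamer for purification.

Before ranking anything, I should ask which transgene this band depends on. The nontransgenic rats lack both, so they cannot tell me. Mouse brain containing mutant human tau but no human APP can give a 6E10 band around 55 kDa, and I could end up selecting the extracts richest in tau. Cross-reaction is unproven and I cannot assume it happens in rats, but the cross supplies the test.

I will request tau-only littermates of the same age and extract their cortex identically. They go on the gel with double transgenics, APP-only and nontransgenic littermates, and synthetic Aβ. One duplicate gets secondary alone to check for IgG heavy chain. Another gets a total human tau antibody, to compare migration and confirm that the control has at least as much tau as my samples.

A band in tau-only rats cannot be human Aβ. If I see one, I will neither subtract it nor rank extracts by the matching band. Identification comes first, using tau versus mock immunodepletion and Aβ end-specific antibodies.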